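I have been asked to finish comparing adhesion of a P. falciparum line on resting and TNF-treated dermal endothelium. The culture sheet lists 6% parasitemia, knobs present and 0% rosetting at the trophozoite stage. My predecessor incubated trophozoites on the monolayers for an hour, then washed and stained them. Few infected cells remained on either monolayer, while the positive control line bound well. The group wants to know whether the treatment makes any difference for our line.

Could the assay be hiding adhesion? That can happen with rosetting parasites, probably because uninfected red cells cover the infected cell before it reaches the monolayer. Purifying those parasites just makes them aggregate with each other. For such a line I would settle unpurified rings overnight, then invert the slide in medium so that gravity clears unbound cells without breaking weak attachments. Labs have had mixed results with that, so I would check it against a trophozoite start.

But this culture has no rosettes, and it was scored at the stage when they would be visible. Its infected cells already have free access to the endothelium, so the standard short assay is appropriate.

I will complete the replicates with trophozoites for one hour, keeping parasitemia, hematocrit and washes identical and including binding and nonbinding controls. For each well, I will divide bound infected cells by the area counted. If both conditions stay at background, I will report no detectable adhesion, with or without TNF.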